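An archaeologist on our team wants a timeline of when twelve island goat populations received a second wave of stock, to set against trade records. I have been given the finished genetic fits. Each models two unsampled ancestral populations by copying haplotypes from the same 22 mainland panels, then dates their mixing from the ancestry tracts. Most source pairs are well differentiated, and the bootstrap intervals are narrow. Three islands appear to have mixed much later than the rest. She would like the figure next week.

Before plotting any date, I must check whether the mainland panels can tell each island's sources apart. The dates rest on the tracts, and the tracts rest on donor contrast. High Fst between sources doesn't guarantee that contrast, and bootstrapping won't expose its absence.

I'll rebuild sources a and b from the most probable segment assignments, leaving out fits with almost no minor ancestry. For each panel, I'll estimate its Fst to each source, A and B, using Weir–Cockerham with site-specific counts and a ratio of sums. Averaging (A − B)² / (0.5 × [A + B]) across panels gives Rst, by which I can order the islands.

Do the three late islands fall at the bottom? Weak contrast can accompany dates that look precise but are much too young. Whichever islands rank lowest, I'll check whether a single panel is nearest to both sources and redate them with an independent method.

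The evidence for this warning sign is thin and there is no threshold, so I won't discard islands on Rst alone. Where the dating methods disagree, her timeline will say that the date is unresolved.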